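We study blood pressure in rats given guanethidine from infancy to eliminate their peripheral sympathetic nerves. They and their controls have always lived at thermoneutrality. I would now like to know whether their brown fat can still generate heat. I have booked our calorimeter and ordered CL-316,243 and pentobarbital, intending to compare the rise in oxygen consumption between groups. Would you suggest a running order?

Leave out the pentobarbital. Without sympathetic support, anesthetized animals probably cannot deliver enough oxygen to stimulated fat, which can mimic a large tissue defect. This rests on limited mouse evidence, so pilot the dose, timing, and temperature for rats.

Acclimate each conscious rat in a thermoneutral chamber for about 90 minutes. Inject saline to gauge handling, wait a fixed settling period, then give CL, starting from 1 mg/kg subcutaneously. Record for three hours and compare sustained increases, accounting for mass and activity. Verify any shortfall by measuring CL-stimulated respiration in freshly dissociated brown fat.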